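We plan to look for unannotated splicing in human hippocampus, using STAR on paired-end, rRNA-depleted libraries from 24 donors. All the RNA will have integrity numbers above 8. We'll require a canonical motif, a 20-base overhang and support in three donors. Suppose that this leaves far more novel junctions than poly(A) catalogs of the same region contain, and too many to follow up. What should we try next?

Degradation is the usual worry with brain tissue, but your integrity cutoff makes it a poor explanation.

I'd look instead at what your filters measure, which is how convincing and how repeatable a match is. Neither helps when the reference offers a convincing wrong match. If two similar stretches lie close together, software can fit a slightly imperfect copy of one by taking half from each, and it will do so in sample after sample.

Here those stretches are repeats, abundant in the intronic RNA that depletion retains. STAR splits an unspliced read between two copies to avoid a mismatch, and reports the gap as an intron. In brain, such junctions affect about five to eight times the share of spliced alignments that they do after poly(A) selection. Raising your thresholds would sacrifice rare real junctions while keeping well-supported false ones.

Go back to the alignments and run EASTR on each sample. It compares the 100 bases around the donor site with those around the acceptor, then maps the similar segments to the genome to count their copies. Drop the alignments behind flagged junctions and rebuild your list. Don't simply delete everything that overlaps a repeat, since some of that splicing is real. The flagged set should be almost entirely unannotated and score poorly in SpliceAI. Choose your follow-up candidates from the survivors, which will still need validation.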